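A hasty reader would take all the selenite in an extract of saline-washed plankton for selenite the cells had absorbed. Some was only stuck to their surfaces, and phosphate washes lower the apparent internal amount.

Likewise, high enzyme activity in a homogenised insect midgut seems to show that wood is digested there. Yet much can come from the gut wall, and probably never meets the wood. Both methods erase a boundary, then credit the interior with material from its edge.

**Exercise**

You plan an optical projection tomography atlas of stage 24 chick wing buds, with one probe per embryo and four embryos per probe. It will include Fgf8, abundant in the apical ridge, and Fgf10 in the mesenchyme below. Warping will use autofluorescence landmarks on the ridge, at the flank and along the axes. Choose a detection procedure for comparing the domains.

**Solution**

A thin, strongly labelled covering sits against an interior that we also want to measure. The ridge corresponds to the cell surface or gut wall, and the mesenchyme stands to gain its signal.

Dark NBT/BCIP would obscure the ridge landmarks. Although this suggests outward displacement and a gap, the signal actually maps inward, probably because of both poor registration and limited resolution. Fgf8 would falsely overlap Fgf10. Since the mixing is optical and computational, the remedy starts with detection.

- For Fgf8, use a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde.
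- For Fgf10, scan a trial series and select staining that leaves no holes in the autofluorescence.
- Fix unstained references in 4% paraformaldehyde with 0.2% glutaraldehyde.
- Expect some residual overlap, since even fluorescent maps cannot reliably resolve touching layers. Use this pair's overlap as your error estimate, and check similar overlaps elsewhere in the atlas by sectioning.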